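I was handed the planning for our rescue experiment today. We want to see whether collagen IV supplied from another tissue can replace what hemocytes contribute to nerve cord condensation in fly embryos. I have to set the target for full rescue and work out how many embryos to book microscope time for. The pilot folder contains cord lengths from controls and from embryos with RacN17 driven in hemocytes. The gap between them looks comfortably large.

Ordinarily I would feed the pilot gap into a power calculation, but that gap includes more than the missing hemocyte contribution. RacN17 leaves the cells in the head, still laying down collagen IV. Herniated guts and deformed cords follow, with a more complete arrest than hemocyte absence causes. I would expect too large an effect, book too few embryos, and ask added collagen to repair embryos already overloaded with it at one end.

I need a new pilot with the cells gone.

First, I'll use a serpent allele that stops hemocytes forming, with a GAL4-independent cord label and a marked homolog for picking out control siblings. Early hemocyte-specific hid expression is my fallback, though it would need validating.

Second, I'll stain spare embryos at stages 13–14 and later, searching from head to tail for hemocytes. If possible, I'll verify that collagen IV is low on the cord and hasn't collected anteriorly. Survivors after hid would mean strengthening expression or declaring partial depletion and a probable underestimate.

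Third, I'll log herniation, kinks and breaks at the outset and throughout, report their frequencies, and keep those embryos in a separate analysis.

Fourth, I'll follow the tail and measure length every few minutes from stage 15, comparing the roughly three-hour rapid phase and nine-hour slow phase at equal ages.

Fifth, I'll take S as (initial length − final length)/initial length. The hemocyte-dependent share is 1 − S(depleted)/S(control). Full rescue means recovering S(control) − S(depleted), so I'll size the experiment using the smallest worthwhile part of that difference and the new pilot's variance.

I can't simply discount the old gap, since the evidence for this bias is too thin to fix its size. Including some RacN17 embryos will show me. Collagen may also fall short of full rescue, because removal takes away corpse clearance too.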